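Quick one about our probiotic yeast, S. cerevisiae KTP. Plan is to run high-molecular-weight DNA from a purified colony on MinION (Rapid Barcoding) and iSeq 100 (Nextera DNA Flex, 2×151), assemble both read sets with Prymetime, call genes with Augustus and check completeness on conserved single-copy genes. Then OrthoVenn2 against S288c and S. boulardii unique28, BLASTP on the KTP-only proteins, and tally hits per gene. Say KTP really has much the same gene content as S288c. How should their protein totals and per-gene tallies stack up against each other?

They should come out close. Expect very roughly 5,500 to 6,000 predicted proteins for KTP against about 6,000 for S288c, with the great majority matching one to one. KTP may land a little lower because Augustus misses some short or unusual genes that the curated reference includes.

The thing I wondered about is ploidy, since a purified colony can still be a heterozygous diploid. If its two haplotypes assembled separately, alleles would count as extra genes, raising the total and turning many tallies into twos. That would need enough divergence to split long stretches of the assembly. Heterozygosity in S. cerevisiae is usually well under 1%, and Flye, the long-read assembler in Prymetime, normally collapses that into one sequence. I wouldn't expect it to change the overall comparison, and your planned completeness check should bear that out, with nearly all conserved genes present once in an assembly of about 12 Mb.

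Multiple matches should mostly involve paralogues that both strains share, such as ribosomal protein pairs and hexose transporters, with modest differences among Ty elements and subtelomeric families like FLO, PAU and MAL. The KTP-only list should be short, and BLASTP will probably resolve much of it into split gene models, divergent alleles or ORFs annotated differently in the references. Overall, you should see similar totals and matching counts for nearly all genes.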